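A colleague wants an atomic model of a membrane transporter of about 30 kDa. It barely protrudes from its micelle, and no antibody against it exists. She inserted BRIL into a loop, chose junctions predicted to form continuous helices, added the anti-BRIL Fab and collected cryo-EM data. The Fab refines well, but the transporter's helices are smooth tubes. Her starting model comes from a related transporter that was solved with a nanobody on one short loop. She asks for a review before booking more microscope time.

Graft the relative's nanobody-binding loop onto the transporter, and enlarge that nanobody with the universal anti-nanobody Fab, NabFab, before collecting more data. BRIL junctions can bend even when predicted to be helical, so aligning particles on the Fab smears the target. A nanobody gripping a well-supported loop can hold the same added mass rigidly enough to reveal side chains.

1. Confirm that the relative shares the fold and that its nanobody binds mainly that one loop. Its function and cellular location can differ.

2. Check that the target's equivalent loop is similar in length, varies among orthologs and tolerates mutation.

3. Superpose the donor complex on the target model and replace the whole epitope-bearing segment, roughly 20 residues. Cross over where the backbones agree, keep the helical register and add no linkers.

4. Change nearby residues that support the loop or touch the nanobody to match the donor. This deserves particular care, because rigidity is the purpose of the graft.

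5. Copy the Fab-contacting framework residues from a compatible scaffold such as TC-Nb4 into the nanobody, leaving its antigen contacts intact. Expect a handful of substitutions and perhaps a short amino-terminal trim.

6. Purify the chimera, trying undecyl maltoside as the detergent. Add the adapted nanobody, NabFab and the anti-Fab nanobody that stiffens the elbow, and confirm that all four coelute before freezing.

She should compare expression and activity with wild type, then judge a pilot map by the transporter's helices, since a sharp Fab proves little. Her coarse BRIL map can show whether the overall conformation is preserved. The grafted loop must not be interpreted as native structure.

Experience with this approach is narrow, especially outside the mitochondrial carrier fold, so the pilot matters. If the epitope spans several loops or the target's loop is needed for function, BRIL remains a reasonable fallback.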